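Staining for the protein Eagle is meant to pick out four neural stem cells in each half-segment of a fly embryo. The thorax, however, has a fifth, sitting where one of the four lies in the abdomen, and easily mistaken for it. A marker's known membership may be incomplete elsewhere in the same animal.

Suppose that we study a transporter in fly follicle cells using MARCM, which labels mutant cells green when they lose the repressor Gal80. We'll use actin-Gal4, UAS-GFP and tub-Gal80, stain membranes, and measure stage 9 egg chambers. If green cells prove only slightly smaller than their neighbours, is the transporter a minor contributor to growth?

Again one label assigns identity, so unexpected bearers will pass as the intended cells. GFP corresponds to Eagle, and older chambers to the thorax. Normal cells counted as mutants would make a large growth defect seem slight.

Such cells can glow from stage 6 onward, probably because Gal4 overpowers its repressor, though how often is unknown. Score younger chambers, or identify later clones by loss of ubiquitin-driven nuclear GFP. Because dissection damage also removes that signal, tease the tissue apart with needles, pipette only after fixation, and check for false patches in ovaries unable to form clones.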